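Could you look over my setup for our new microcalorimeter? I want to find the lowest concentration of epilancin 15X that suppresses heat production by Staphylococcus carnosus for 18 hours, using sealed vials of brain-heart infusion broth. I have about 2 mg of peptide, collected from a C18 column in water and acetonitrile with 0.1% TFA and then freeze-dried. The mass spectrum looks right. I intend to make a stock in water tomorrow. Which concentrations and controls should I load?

Before making that stock, lyophilize the peptide from 2 mM HCl at least three times. Your first drying removed free TFA, but trifluoroacetate remains paired with the basic residues, and further drying from water will leave it there. This salt of epilancin 15X can look much less potent, even when there is too little trifluoroacetate to affect bacteria directly. Detecting growth by heat does not avoid a problem that lies in the peptide preparation.

Set aside four to five days for the exchange, and work in this order.

1. Save a little of the present powder for comparison.
2. Dissolve the rest in 2 mM HCl. One equivalent, in mL, is µmol of peptide × number of basic groups ÷ 2. For a 3 kDa peptide with eight basic groups, 6 mL per 2 mg supplies about two equivalents. Much stronger acid can damage the dehydroamino acids.
3. Freeze the solution in liquid nitrogen and lyophilize it overnight to dryness. The displaced trifluoroacetate leaves as volatile TFA.
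4. Repeat the acid addition and drying at least twice more.
5. Dissolve the resulting chloride salt in sterile water. Measure its concentration now, since the salt mass has changed and some peptide will be lost.
6. Confirm the intact mass. To verify trifluoroacetate removal, you will also need fluorine NMR or ion chromatography.
7. Load replicate vials with twofold dilutions from 20 to about 0.01 µM and 10⁵ CFU/mL. Include untreated cultures and sterile broth, and record at 37 °C for 18 hours.
8. Report the lowest concentration whose trace stays at the sterile baseline.

The conventional broth MIC of exchanged peptide is near 0.16 µM, which is only a rough guide for sealed vials. Neither the exact size nor the mechanism of the salt effect is established. You can gauge it on your instrument by running the saved powder alongside at matched molarity, remembering that a single twofold difference is ordinary variation.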